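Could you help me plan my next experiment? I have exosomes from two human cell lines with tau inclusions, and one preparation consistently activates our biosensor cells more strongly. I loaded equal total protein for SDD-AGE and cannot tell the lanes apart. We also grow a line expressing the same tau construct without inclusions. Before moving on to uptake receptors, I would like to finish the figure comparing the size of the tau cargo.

Keep the size question open for now. SDD-AGE shows only assemblies that survive SDS and separates small ones badly, so your matching lanes could conceal very different oligomer populations. A filter trap would not settle it, since it favors large aggregates. Cross-link the cargo before it meets any detergent.

1. Prepare exosomes from all three lines in PBS. Avoid Tris, whose amine consumes the cross-linker. Match samples for tau, since its share of vesicle protein may vary severalfold.
2. Add 5 µL of fresh 0.015% glutaraldehyde to 10 µL of unlysed exosomes, giving 0.005%, and incubate for 15 minutes at 37°C. Titrate around this dose for tau, choosing one that reveals oligomers while inclusion-free lysate stays monomeric.
3. Quench with 1 µL of 1 M Tris-HCl, pH 8.
4. Denature in SDS sample buffer, run a 4–12% Bis-Tris gel, wet-transfer to PVDF, and probe for tau. Keep the top of the gel, where large multimers sit.
5. Divide each band's apparent mass by the monomer's to estimate subunit number. Compare the shares of lane signal in monomer, discrete oligomers, and larger material across independent preparations.

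Your most important control is cross-linked exosomes from the inclusion-free line. They may smear even when their lysate gives only monomer, possibly because cargo is tightly packed. A smear alone therefore does not show aggregation.

Also run untreated aliquots to confirm tau loading, and probe for a vesicle marker. Sonicate another aliquot before cross-linking, since bands that persist argue against a confinement artifact. Cross-link 10 µg of each donor lysate too, remembering that lysates can match when their exosomes differ.

Read the patterns comparatively. Incomplete linking understates size, bound partners can shift bands, and long polymers still need SDD-AGE. Evidence that small oligomers seed better is thin, so count particles to see whether your stronger line simply releases more vesicles.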